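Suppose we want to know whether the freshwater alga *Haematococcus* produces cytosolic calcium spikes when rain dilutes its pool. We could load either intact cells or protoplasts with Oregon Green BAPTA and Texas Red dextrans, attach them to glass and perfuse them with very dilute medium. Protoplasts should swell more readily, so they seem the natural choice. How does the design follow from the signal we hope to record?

The green/red ratio reports calcium, so greater swelling need not mean greater signal. In *Chlamydomonas reinhardtii*, near-pure water makes half or more of walled cells spike, yet wall-deficient cw15 and CC3395 show nothing detectable. That ranking may not extend to *Haematococcus*, so let a comparison choose.

Give about 20 cells of each preparation, and of walled *Chlamydomonas* CC1021, 60 seconds in deionized water with 50 µM CaCl₂. With signal-to-noise at least 10, count smoothed, baseline-corrected ratio rises above 3% lasting multiple frames. Use a preparation that clearly outspikes its buffer-to-buffer control.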